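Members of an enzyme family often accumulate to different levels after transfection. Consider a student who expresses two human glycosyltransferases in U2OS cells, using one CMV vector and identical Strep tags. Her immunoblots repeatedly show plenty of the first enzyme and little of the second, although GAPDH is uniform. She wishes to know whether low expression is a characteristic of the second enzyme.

Holding a factor constant does not remove its interaction with the thing being compared. Each transcript joins vector-derived sequence to a coding sequence, and some combinations may be translated poorly or decay quickly. Proteins that look very unequal in one vector can therefore reach similar levels in another. Neither the mechanism nor the frequency is well established, so each pair needs a direct test.

The student should select a second vector that differs in the 5′ untranslated region and insert both genes with their existing tags and Kozak sequences. She then tests the four plasmids side by side, each prepared at least twice, and verifies by lysate dilution that signal tracks the amount loaded.

The informative quantity is the ratio of the two GAPDH-normalized tag signals within a vector. A ratio that differs reproducibly between vectors shows dependence on the construct, and one near unity argues against inherently poor expression. A gap found in both vectors makes an intrinsic explanation more plausible and justifies examining mRNA and protein turnover.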